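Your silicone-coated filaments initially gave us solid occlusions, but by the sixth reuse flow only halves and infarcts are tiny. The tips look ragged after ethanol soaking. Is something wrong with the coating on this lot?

The lot is probably fine. Good initial occlusions followed by ragged tips point to wear from reuse and ethanol soaking. Prolonged soaking can swell silicone and loosen it from the nylon, and each insertion then strips a little more. Blood leaks past the damaged tip, giving you a partial flow drop and tiny infarcts.

Retire the ragged filaments now, since they can also injure the vessel or shed fragments. Compare one with an unused filament from the same lot under a microscope, then use the new one in your next surgery. A sustained flow drop of at least 70–80% confirms that wear was the problem. Apply your usual exclusion criteria to the animals whose flow only halved.

Single use is most reliable. If you must reuse, rinse in sterile saline before blood dries, disinfect by a method confirmed as compatible with the coating, and store dry. Grip only the bare nylon, log each use, and check tip shape and diameter every time. Your existing traces will show when the drop began to weaken, so set your limit below that.

If unused filaments look ragged, or fail on first use in animals of the recommended weight, send us the lot number, photographs and traces, because that could be a coating defect.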